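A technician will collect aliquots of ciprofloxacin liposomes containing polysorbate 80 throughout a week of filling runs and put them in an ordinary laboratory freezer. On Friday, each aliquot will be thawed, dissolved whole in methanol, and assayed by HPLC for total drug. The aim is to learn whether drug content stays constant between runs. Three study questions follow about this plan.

1. Which step matters most? Dissolving each entire aliquot matters most, because it recovers the drug wherever it sits.

2. When would freezing cause trouble? It would matter in a release assay. Freeze-thaw with sucrose can roughly halve early release, surfactant can add a burst, and in bench experience polysorbate 80 leaves agglomerated lipid.

3. Does this plan need changing? No, because neither leakage nor agglomeration alters the total amount in the tube. The technician should freeze the aliquots as usual, dissolve them completely, and compare the totals.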